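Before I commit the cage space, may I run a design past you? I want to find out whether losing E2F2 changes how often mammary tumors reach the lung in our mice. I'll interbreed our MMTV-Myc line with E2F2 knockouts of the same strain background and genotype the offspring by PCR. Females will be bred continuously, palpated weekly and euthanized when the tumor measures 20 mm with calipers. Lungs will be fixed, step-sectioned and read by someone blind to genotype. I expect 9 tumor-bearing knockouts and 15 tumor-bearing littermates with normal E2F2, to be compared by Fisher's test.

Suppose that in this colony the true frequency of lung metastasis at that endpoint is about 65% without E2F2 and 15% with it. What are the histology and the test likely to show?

Taking your frequencies at face value, I would expect lung metastases in about 6 of the 9 knockouts and 2 of the 15 controls. That is 67% against 13%, and a two-sided Fisher's test gives a p value of about 0.02.

What gives me a moment's pause is that this is a single MMTV-Myc line. Lines differ in insertion site, Myc expression and tumor type, so could the effect be peculiar to yours? For that to distort this comparison, the transgene or background would have to differ between the groups. They are littermates carrying the same transgene on the same background, taken at the same tumor size and read blind. Another line might respond differently, but you are asking about your own mice, and the rates you have supposed already belong to this colony. The choice of line does not change the prediction.

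The counts will vary by chance, of course. Most often you would see 4 to 8 positive knockouts and 1 to 4 positive controls. Six against three would still be significant, at about 0.04, while five against two would just miss, at about 0.06. I put the overall chance of getting below 0.05 at roughly two in three, so use any spare cages for a few more knockouts.

The straightforward expectation holds. The sections should show metastasis considerably more often without E2F2, and the test will probably find the difference significant.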